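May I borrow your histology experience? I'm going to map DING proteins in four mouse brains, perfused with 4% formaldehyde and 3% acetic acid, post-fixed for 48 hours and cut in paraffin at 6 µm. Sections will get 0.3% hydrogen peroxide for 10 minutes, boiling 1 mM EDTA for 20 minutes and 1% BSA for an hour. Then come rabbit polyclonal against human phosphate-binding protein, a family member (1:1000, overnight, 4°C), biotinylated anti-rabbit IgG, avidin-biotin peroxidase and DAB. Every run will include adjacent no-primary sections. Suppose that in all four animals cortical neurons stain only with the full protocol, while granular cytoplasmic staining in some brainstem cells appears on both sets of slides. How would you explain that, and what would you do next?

The brainstem granules appear without primary, so they must come from the tissue or the detection reagents. A polyclonal can stick to fixed brain, but that can't explain staining on slides that never received it. It bears only on the cortex, where the signal is primary-dependent and would need the usual nonimmune IgG and antigen-preabsorption checks to support calling it DING.

Residual peroxidase is possible, although fixation, peroxide and boiling should leave little. Pigment could also resemble DAB. The best fit, though, is biotin on mitochondrial carboxylases. Hot EDTA unmasks it well, avidin binds it directly, and the result is granular and cytoplasmic.

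To check, I'd give retrieved sections either DAB alone or avidin-biotin peroxidase followed by DAB, with no antibodies. Biotin would show only in the second, whereas pigment or peroxidase would show in both.

So the brainstem signal is most likely endogenous biotin, and I'd leave it off the map. Repeat with an avidin/biotin block after retrieval, or a biotin-free polymer system. The granules should disappear while the cortical staining remains.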